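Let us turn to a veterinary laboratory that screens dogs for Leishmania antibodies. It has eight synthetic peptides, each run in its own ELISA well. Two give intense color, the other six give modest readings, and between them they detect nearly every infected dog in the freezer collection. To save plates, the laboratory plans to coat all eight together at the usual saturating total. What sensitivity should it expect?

Probably less than it has now. A shared well typically reads below a dog's best single peptide, even with antigen in excess, likely because identical neighbors become scarce and antibodies holding by one arm wash away. Strong peptides can afford this, but moderate ones may lose twenty sensitivity points or more. So begin with the two strong ones, adding others only for a net gain at matched specificity. Laboratories disagree about small mixtures, so give each mixture its own cutoff from uninfected dogs and compare it with separate wells on the same sera.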